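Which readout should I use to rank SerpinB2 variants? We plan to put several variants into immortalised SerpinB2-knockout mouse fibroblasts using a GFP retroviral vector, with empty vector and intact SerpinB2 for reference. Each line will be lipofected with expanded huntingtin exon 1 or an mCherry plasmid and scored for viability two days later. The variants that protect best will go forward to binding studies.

Rank them on viability with the plasmid divided by viability of the same line given lipofection reagent alone. Work out that fraction for mCherry as well, and display it next to huntingtin.

The tempting score, huntingtin over mCherry, fails because the mCherry plasmid itself kills empty-vector knockout cells, and intact SerpinB2 prevents this. A variant that improves survival with both plasmids could leave the ratio unchanged, so you would discard it as inactive. Choose your binding candidates by how closely their two fractions approach those of the intact SerpinB2 line.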